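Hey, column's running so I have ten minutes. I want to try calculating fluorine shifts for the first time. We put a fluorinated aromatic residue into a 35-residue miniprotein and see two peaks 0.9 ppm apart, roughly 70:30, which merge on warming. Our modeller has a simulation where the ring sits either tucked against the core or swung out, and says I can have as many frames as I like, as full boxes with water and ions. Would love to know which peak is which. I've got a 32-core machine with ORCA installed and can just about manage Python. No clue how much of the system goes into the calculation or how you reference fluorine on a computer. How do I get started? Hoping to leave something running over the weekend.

Calculate averaged shieldings on small clusters. You need no reference for the difference: higher shielding means more negative ppm.

- Take 50 well-spaced frames per state. With MDAnalysis, centre the fluorine, rewrap, and keep whole residues and waters within about 4 Å. Cap cuts with hydrogens and check charges.
- Use `! PBE0 def2-SVP def2/J RIJCOSX CPCM(Water) TightSCF NMR`, with pcSseg-2 on fluorine and shielding requested only there.
- Skip optimisation, but set the carbon-fluorine bond to 1.35 Å throughout to reduce noise.
- Time one frame, then run four eight-core jobs at once, alternating states.
- If you can only afford a few frames, scatter from frozen waters may hide the difference. This varies by system, so check against CPCM alone, though that misses real water contacts at the exposed fluorine.

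Your 0.9 ppm gap is within typical method error, so even a difference exceeding twice its standard error is tentative. Check by comparing 10% and 90% D2O samples: the exposed fluorine should move more.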